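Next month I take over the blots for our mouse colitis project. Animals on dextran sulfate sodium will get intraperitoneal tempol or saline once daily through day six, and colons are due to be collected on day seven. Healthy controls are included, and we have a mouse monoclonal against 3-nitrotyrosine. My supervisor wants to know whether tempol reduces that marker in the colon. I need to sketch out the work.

A colon lysate captures whatever signal is present at dissection, which here would be a full day after dosing. That can be too late. In imiquimod-inflamed skin, tempol's reduction shows within 30 minutes and has vanished by 24 hours. I don't know that colon follows suit, so I'll build in a check.

I'll ask for extra tempol and saline mice to be collected 30 minutes after the day-six injection, and keep both day-seven groups. I'll space out the injections for equal waits, take the same colon segment, and snap-freeze it promptly.

Each gel will carry healthy colon, and I'll normalize whole lanes to a loading control. A second membrane will go without primary, because my secondary also sees endogenous mouse IgG. Differences there mean switching to a non-mouse antibody. No rise with colitis means sorting out the assay or model.

If neither interval shows a fall, I'll try others or a different assay. If specific signal falls only in the early pair, I'll make 30 minutes our collection time for this marker.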